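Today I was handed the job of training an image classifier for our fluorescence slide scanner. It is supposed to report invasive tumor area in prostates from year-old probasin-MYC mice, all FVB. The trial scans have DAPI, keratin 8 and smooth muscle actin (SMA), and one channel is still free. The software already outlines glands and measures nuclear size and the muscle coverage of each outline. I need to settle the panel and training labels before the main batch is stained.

What would the classifier learn if I labeled low muscle coverage as invasion? It would learn to include cribriform prostatic intraepithelial neoplasia (PIN), which can be almost bare of SMA while retaining basal cells. Keratin 8 is present either way. So the free channel has to go to keratin 5, with benign glands as my staining control.

I'll let SMA gaps nominate regions, then label them beside an adjacent H&E. Confined cribriform glands with any basal cells get an in situ label. Little nests extending into stroma get apparent microinvasion, plus a basal status. Only infiltrating glands with no keratin 5-positive basal cells get unequivocal carcinoma. I'll export those last two areas separately.

Segmentation could easily drop a thin basal cell, so I must check negatives by eye and on another level.

I also shouldn't filter for big nuclei. The buds coming off cribriform glands are less atypical than PIN, and I would discard them.

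I have no validated size threshold to borrow. I'll annotate a pilot with keratin 5 hidden, repeat with it visible, check the overcalls, and then freeze the rules.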